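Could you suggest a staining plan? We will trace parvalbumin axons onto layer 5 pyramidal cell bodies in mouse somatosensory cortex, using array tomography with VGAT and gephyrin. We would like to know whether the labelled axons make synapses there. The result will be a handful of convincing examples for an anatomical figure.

Your markers will do. Gephyrin causes trouble when you total somatic synapses, because a sizeable minority show none. Labs disagree on how many, so a total would call for checking your tissue against synapses defined by presynaptic markers and receptors. You only need positive examples, and misses elsewhere cannot invalidate those. Follow each axon through the sections, confirm VGAT in its bouton, and look for a clear gephyrin punctum directly opposite, on the soma's side. Choose the clearest such contacts and present them as inhibitory synapses.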